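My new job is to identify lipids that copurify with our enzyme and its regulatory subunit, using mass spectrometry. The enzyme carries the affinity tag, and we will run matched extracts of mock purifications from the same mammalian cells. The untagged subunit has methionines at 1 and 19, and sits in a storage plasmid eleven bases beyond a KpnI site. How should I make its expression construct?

Background lipid is the obvious fear, but the mock purifications will reveal it. Less visible is that a convenient transfer would keep stray sequence ahead of a protein recovered only by association. Such sequence can favour a shorter product, probably through a later translation start, and association needn't distinguish the two.

With KpnI, I might collect subunit lacking eighteen residues. If those help hold a lipid, I would wrongly report that lipid absent.

Although support is slim, a cloning remnant can apparently strip most of a subunit of its terminus while leaving assembly normal, and omitting one is cheap. My forward primer will contain just a clamp, KpnI, a Kozak element and the unaltered beginning of the gene. I'll also make a version starting at methionine 19 and sequence both across their junctions. Before extracting lipids, I want to see one subunit band about 2 kDa above that version. A doublet or matching band goes for protein mass spectrometry first.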